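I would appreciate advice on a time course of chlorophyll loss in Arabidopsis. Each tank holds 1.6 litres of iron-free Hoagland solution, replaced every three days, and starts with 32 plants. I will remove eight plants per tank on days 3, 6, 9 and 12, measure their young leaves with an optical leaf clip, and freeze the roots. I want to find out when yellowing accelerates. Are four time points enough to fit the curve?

Change the harvest design first, because it could create an acceleration by itself. Solution per plant rises from 50 ml in the first interval to 200 ml in the last, quadrupling each survivor's supply of manganese and zinc (concentration × volume ÷ plant number). Those metals enter through the induced iron-uptake machinery and probably contribute to chlorosis. Early crowding would restrain yellowing, and each harvest would ease that restraint. Extra time points cannot separate this from the effect of time.

1. Give each plant its own 400 ml pot, or allow 100 ml if space is tight.
2. Assign several pots to each date in advance, and harvest whole pots.
3. Include iron-fed pots of the same size on every date.
4. Maintain the usual manganese, zinc and sulphate, with identical renewal throughout.
5. Clip leaves that developed during treatment, and verify a subset by extraction.

Evidence on density is modest and does not establish its effect on timing. A few tanks held at 32 plants throughout would show how much it matters for you.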